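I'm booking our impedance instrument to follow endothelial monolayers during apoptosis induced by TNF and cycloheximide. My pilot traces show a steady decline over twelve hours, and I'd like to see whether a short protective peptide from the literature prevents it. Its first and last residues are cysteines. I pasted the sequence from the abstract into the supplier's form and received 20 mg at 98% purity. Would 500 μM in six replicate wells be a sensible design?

Check the synthesis certificate before you book. Suppliers leave ends free by default, shown as H- and -OH, while abstracts often omit the caps, Ac- and -NH2. A peptide with terminal cysteines can protect when capped yet severely damage cells when uncapped, however pure it is. If yours has free ends, expect 500 μM to injure the monolayer by itself and give little or no rescue. Extra replicates would only measure that injury more precisely.

Compare the certificate with the full published methods, and order acetylated, amidated peptide and a matching serine control. Reduce the peptide before use, keeping reductant carryover equal across wells.

Spend your first run on peptide alone at about 10 to 600 μM. Include both forms, because the evidence for toxicity is thin and its threshold is unknown. Impedance also reflects attachment and cell shape, so check ATP and membrane integrity in parallel wells. Accept doses where 100 × (treated − blank)/(untreated − blank) for ATP is roughly 90 or higher. Then add those doses together with your death stimulus.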